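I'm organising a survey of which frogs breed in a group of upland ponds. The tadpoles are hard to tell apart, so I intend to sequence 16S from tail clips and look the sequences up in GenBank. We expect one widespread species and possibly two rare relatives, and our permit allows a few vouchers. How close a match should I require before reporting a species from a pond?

Most people would begin by demanding 99% or 100% identity, but a misleading reference can meet either standard. Among ticks, *Ixodes acuminatus* has a 16S barcode identical to that of a mitogenome named *I. ricinus*. You needn't decide between a bad record and borrowed mitochondria to see that copying the name gives the wrong animal. Your frog references could be fine, and you can check them before fieldwork.

Search for 16S from all three frogs, including their former names. If a rare one is absent, its tadpoles may be assigned to the common relative with no competing hit. Sequences from two to five morphologically identified adults can close that gap.

Once you have reads, put them in an alignment with their top hits and several independently identified records of each frog, cropped to your amplicon. Estimate a bootstrapped maximum-likelihood tree.

Report a species when all three frogs are represented and both tadpole and hit nest within the species named. For any other pond, keep vouchers and mark the record provisional until morphology and a second marker bear it out.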